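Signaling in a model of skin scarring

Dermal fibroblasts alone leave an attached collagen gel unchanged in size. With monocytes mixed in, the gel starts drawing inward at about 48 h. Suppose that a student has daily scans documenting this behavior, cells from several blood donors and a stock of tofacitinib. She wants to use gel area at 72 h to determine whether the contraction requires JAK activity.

In these cultures, an inhibitor's effect depends on when it arrives. Tofacitinib supplied only at setup can spare contraction yet largely block it when introduced a day later, whereas TGF-β receptor inhibition shows the reverse pattern. An initial dose therefore cannot be assumed to cover later signaling.

Run vehicle alongside separate groups receiving 1 µM tofacitinib at 0 h or 24 h, without changing the medium. Judge JAK involvement chiefly by comparing the 24 h group with donor-matched vehicle. This timing has limited support, so test other times before contraction starts and confirm phospho-STAT3 suppression before concluding against JAK.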